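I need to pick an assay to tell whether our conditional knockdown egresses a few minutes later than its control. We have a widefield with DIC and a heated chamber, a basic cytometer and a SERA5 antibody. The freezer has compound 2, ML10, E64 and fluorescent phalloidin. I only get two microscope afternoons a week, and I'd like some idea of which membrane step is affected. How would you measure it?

I'd use DIC time-lapse after compound 2 washout, since it resolves minutes and shows both membrane steps. Hold synchronous schizonts in 1 to 2 µM for four hours, wash twice in warm medium, and film every five seconds for 30 to 40 minutes at 37°C.

Score time to vacuole rupture, then the interval to red cell rupture. Add phalloidin to time red cell poration, imaging it sparingly. Leave E64 out of timing runs, as it blocks the final step and can also delay the earlier ones, which may hide a small difference between lines. That delay may not hold in every lab, so check with and without it before trusting any E64 timings.

Aim for 50 events per condition in three independent preps, alternating the order and counting cells that never egress.

Between microscope days, SERA5 blots of supernatants taken every five minutes give useful confirmation. Washout can hide delays upstream of PKG, so if nothing differs, film unblocked schizonts.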